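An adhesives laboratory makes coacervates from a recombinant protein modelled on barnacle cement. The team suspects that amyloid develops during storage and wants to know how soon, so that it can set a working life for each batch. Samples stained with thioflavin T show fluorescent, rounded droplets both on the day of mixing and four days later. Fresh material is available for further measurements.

Start with the source of the light. Thioflavin T fluoresces when its internal rotation is restricted, as happens on amyloid and probably in viscous coacervates. A droplet therefore shines without fibrils. An image also samples only part of the mixture, and its droplets need not brighten as fibrils accumulate. Making brightening a requirement can thus miss the whole process.

Now consider the entire sample. After subtracting a dye blank, write its fluorescence as F(t) = F0 + A·f(t). Here F0 comes from fresh coacervate, A is the eventual increase, and f runs from zero to one. At the plateau, A = Fplateau − F0, which gives

f(t) = (F(t) − F0)/(Fplateau − F0).

The initial glow cancels, and f = 0.5 defines the half-time. The team should accordingly monitor sealed wells at storage temperature from mixing to plateau, normalising only rises that clearly exceed drift.

This algebra cannot identify what caused the increase, so electron microscopy must reveal unbranched fibrils that were initially absent. The half-time then dates conversion, although it cannot place the fibrils inside or outside the droplets.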